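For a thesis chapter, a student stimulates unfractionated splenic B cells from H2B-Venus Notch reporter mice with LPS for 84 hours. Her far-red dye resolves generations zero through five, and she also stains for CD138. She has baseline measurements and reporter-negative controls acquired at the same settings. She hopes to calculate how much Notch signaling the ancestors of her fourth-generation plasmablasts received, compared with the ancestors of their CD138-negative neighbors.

Let F0 be a founder's fluorescence above background. Equal partitioning leaves F0/2^n after n divisions. Allowing a surviving fraction r and a contribution S from new synthesis gives

F = rF0/2^n + S.

Multiplying fourth-generation values by 16 recovers F0 only if r is one and S is zero. Calling the answer Notch history further requires F0 to track signaling.

That last condition is already doubtful. Around half of marginal zone cells begin dim with abundant Hes1, and they appear the more inclined to differentiate.

To examine the rest, she should fix n at four and compare Venus-low percentages across CD138 bins. They should rise with CD138. Since the divisor is constant, the difference must lie in r, S or F0, which a mixed culture cannot separate.

She can constrain F0 by culturing sorted bright and dim founders separately, checking Hes1 in each. Wherever F0/2^n exceeds background, readings below it suggest extra loss and readings above it suggest synthesis. This control is a proposal, and faster loss during differentiation has not been established.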